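Preparing molecules for detection can create forms that are then mistaken for the real thing. In PCR, long and short copies of a transcript can swap strands. The resulting looped hybrids run as additional gel bands and suggest transcripts that the cell never made.

In crystallography, a kinase supplied to phosphorylate a peptide probably modifies its linker too. The linker can then occupy the partner protein's groove and be modelled as the peptide. The mechanisms differ, but each procedure supplies its own impostor.

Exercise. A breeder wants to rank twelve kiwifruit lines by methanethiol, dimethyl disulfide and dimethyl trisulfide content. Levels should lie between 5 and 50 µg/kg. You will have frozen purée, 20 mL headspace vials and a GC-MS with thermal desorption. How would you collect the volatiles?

Solution. One target readily turns into the others, so a reactive collector could rewrite their proportions. Methanethiol is the susceptible material, like the strands or linker, and added polysulfides are the impostors. Thiol-rich lines could be scored as trisulfide-rich.

Analogy cannot identify the risky hardware. In practice, steel-cored probes can miss methanethiol, with or without carbon in the coating, and may overstate polysulfides, perhaps through oxidation on the metal. Use a thin extraction film and one glass-jacketed PDMS stir bar above 3 g of unstirred purée for 150 minutes at 40 °C, then desorb both together. Other laboratories report mixed outcomes, so before ranking, confirm that methanethiol spiked alone at 10 µg/kg appears without raising either polysulfide.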